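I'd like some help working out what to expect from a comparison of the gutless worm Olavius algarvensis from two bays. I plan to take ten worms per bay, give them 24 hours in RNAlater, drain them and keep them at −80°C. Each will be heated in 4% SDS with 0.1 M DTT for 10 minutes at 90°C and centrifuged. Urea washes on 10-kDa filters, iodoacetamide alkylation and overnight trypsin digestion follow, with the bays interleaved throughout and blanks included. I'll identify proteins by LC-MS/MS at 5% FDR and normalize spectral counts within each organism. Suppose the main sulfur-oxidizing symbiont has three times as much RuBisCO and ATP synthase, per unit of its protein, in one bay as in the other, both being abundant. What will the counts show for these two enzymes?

Both enzymes should show clearly higher normalized counts in the bay where they are more abundant, by roughly threefold or somewhat less. Spectral counting tends to compress differences in abundant proteins, because dynamic exclusion limits how often the same peptide is sampled, so a measured ratio of two to three would fit a true ratio of three.

The main symbiont contributes a large share of the bacterial protein in these worms, so its RuBisCO and the large, soluble alpha and beta subunits of ATP synthase should give enough spectra to quantify in single animals. Dividing by that symbiont's total counts removes differences in worm size and symbiont load, leaving the quantity you care about. Ten worms per bay should resolve a difference this large unless variation among worms is unusually high. Interleaving keeps instrument drift from lining up with bay, and the false matches admitted at 5% FDR matter little for proteins supported by many peptides.

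You might wonder whether RNAlater could skew recovery, for example between a soluble enzyme and a membrane-associated complex. It is a concentrated salt solution that precipitates proteins in place within the tissue, so little should leave when you drain it. Hot SDS with DTT then dissolves both soluble and membrane proteins, and the filter washes remove the salt. To create or erase a threefold difference, the preservative would have to treat the same protein very differently depending on which bay the worm came from, and there is no reason for that with identical handling. Even if you recovered only 70% of one enzyme, you would do so in both bays, and the ratio would be unchanged.

You can therefore run the protocol as planned and read the higher counts as a greater share of the symbiont's protein devoted to these two enzymes.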